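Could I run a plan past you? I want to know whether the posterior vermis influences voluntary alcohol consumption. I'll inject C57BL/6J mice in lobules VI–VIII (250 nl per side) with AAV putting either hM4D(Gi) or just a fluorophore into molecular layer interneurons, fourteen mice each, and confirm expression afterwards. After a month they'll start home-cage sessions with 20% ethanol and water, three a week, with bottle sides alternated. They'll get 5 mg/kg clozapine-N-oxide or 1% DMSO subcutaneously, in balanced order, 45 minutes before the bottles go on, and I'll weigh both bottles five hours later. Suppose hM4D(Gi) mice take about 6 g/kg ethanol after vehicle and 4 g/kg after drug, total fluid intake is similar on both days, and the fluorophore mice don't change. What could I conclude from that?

My first thought is that disturbing the vermis could make mice too clumsy to drink, especially with ethanol on board. For a 25 g mouse, 6 g/kg is roughly 0.95 ml of 20% v/v ethanol and 4 g/kg is roughly 0.63 ml. That takes only minutes of licking out of five hours, so an impairment would have to be substantial to limit it. More tellingly, unchanged total fluid means they drink about 0.3 ml more water, with the same movements and with bottle sides alternated. Physical difficulty is therefore an unlikely explanation.

Timing also deserves a look, because clozapine-N-oxide largely leaves mouse plasma within a couple of hours, while your measurement ends nearly six hours after injection. However, its effects commonly last several hours, and mice on intermittent access drink heavily early on. Any wearing off would allow catch-up drinking and shrink the difference rather than create it.

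At 5 mg/kg, some conversion to clozapine is expected, and that could alter drinking by itself. It would need to cut intake by a third, though, and your fluorophore mice get the same exposure without changing. Those controls also cover bottle drips, which at roughly 0.05 to 0.1 ml should be similar across treatments and well below your effect.

So, provided the virus-by-drug interaction holds and expression is on target, you could conclude that activating hM4D(Gi) in molecular layer interneurons of lobules VI–VIII reduces voluntary ethanol intake by about a third over five hours and shifts preference towards water. That supports your idea that the posterior vermis influences alcohol consumption. Purkinje cell disinhibition is the likely route, although you won't have measured it. If you later want to claim that the effect is specific to alcohol rather than to reward or taste more broadly, saccharin and quinine sessions would be the next step.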